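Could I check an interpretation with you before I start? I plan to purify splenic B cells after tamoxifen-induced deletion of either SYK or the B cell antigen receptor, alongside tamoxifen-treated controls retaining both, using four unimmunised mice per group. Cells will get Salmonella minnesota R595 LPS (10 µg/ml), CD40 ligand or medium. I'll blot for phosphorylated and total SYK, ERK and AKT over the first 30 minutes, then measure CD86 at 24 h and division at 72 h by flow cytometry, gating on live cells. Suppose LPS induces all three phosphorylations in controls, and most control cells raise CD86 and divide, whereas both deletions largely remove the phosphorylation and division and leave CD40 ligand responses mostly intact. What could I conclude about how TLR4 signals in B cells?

Your controls have an antigen receptor that could, in principle, bind LPS as an antigen, in which case both deletions would simply remove ordinary antigen signalling. That would require a large share of the repertoire to recognise the reagent. R595 is a deep rough LPS, essentially lipid A with Kdo sugars, and lacks the repeating O-polysaccharide that cross-links receptors well. Specific cells should also be rare in unimmunised mice. They could hardly account for bulk phosphorylation within 30 minutes or CD86 induction on most cells at 24 h, before appreciable expansion, so I would dismiss that explanation.

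The deleted cells also differ in having lost tonic survival signals, and possibly in their proportion of marginal zone cells, which respond briskly to LPS. Intact CD40 ligand responses show that they can still activate and divide, although that control wouldn't reveal a selective drop in TLR4. Marginal zone cells are too small a minority for their loss to explain the failure of a response involving most cells. A large fall in TLR4 in both mutants seems unlikely and is easily checked by staining.

Finally, contaminating lipoprotein can stimulate TLR2 at this dose, and it wouldn't cancel against medium. It would have to drive most of the response to change your reading, which is unlikely with a highly purified preparation.

You could conclude that LPS-driven TLR4 activation of ERK and AKT, and the resulting division, largely require both the antigen receptor and SYK. Loss of SYK phosphorylation in receptor-deleted cells, with total SYK preserved, places the receptor upstream of SYK. This supports TLR4 using the receptor and SYK as one signalling arm, although it doesn't show physical contact or distinguish active relay from a necessary tonic input. Nor does it mean that all TLR4 signalling takes this route, since MyD88-driven NF-κB activation may persist.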